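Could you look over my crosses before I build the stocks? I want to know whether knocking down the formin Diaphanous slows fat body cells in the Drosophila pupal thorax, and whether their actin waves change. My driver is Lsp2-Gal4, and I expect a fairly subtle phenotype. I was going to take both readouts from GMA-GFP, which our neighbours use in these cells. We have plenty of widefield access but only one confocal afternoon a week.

Borrowing an established reporter and checking its images is the customary route, but GMA-GFP alters these cells' speed without obviously disturbing their actin. That could confuse a subtle phenotype. Build your stocks with LifeAct-GFP, which does not significantly shift speed with your driver. Skip Utrophin-GFP, which slows cells and stabilizes their meshwork.

The evidence covers particular transgenes, so check yours first. Drive nuclear mCherry with and without LifeAct-GFP. On the widefield, film the thorax of about 20 pupae per genotype every 90 seconds for three hours, starting around 16 hours after puparium formation. Track nuclei in Z projections, correct errors, and keep tracks of 90 minutes or more. Average path length over duration within each animal, then calculate (reporter speed / control speed) − 1, with a confidence interval across pupae.

Spend your confocal afternoon imaging horizontally moving cells every 30 seconds for 20 minutes. Look for about two rear-peaking waves each and a shifting, partial cortical meshwork. Add the RNAi once dynamics are normal and the bias is comfortably smaller than your expected effect.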